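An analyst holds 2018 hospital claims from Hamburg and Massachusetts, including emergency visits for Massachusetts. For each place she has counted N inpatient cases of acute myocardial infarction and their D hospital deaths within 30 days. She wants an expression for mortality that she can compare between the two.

Inpatient records arise from bills. Hamburg normally bills deaths soon after arrival as inpatient stays, while Massachusetts may bill them as outpatient visits. Suppose E deaths with infarction listed first go unadmitted. Each removes one death and one case, lowering D/N and making the fuller recorder look worse. Restoring both gives (D + E)/(N + E).

If E is unknown, note that these deaths mostly fall on the arrival date. Removing all N0 same-day stays, including their D0 deaths, in both places gives (D − D0)/(N − N0), which is more comparable but understates absolute mortality.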